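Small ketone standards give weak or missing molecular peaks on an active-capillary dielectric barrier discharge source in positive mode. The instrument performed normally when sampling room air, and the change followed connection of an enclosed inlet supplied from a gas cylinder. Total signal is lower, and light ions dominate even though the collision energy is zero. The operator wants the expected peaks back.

Most people first lower the interface voltages or search for NO⁺ adducts at M + 30. Neither addresses the likely cause. In very dry gas, proton transfer can continue from m/z 29, probably N₂H⁺, releasing roughly 320–350 kJ/mol. Small ketones then fragment almost completely during ionisation, so full scans look like collision spectra of MH⁺. Scan a blank from m/z 10. If 29 dominates, route about three quarters of the inlet flow through pure water, allow at least eight minutes, and hold humidity steady. Water clusters should appear and MH⁺ should return.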